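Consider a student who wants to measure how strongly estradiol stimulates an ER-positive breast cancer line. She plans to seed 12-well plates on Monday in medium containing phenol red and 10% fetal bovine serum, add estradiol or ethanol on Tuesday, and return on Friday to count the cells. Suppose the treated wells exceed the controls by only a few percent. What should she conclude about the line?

The telling detail is that the medium stays on the cells until Friday. ER-positive breast cancer cells such as T47D and MCF-7 release something that raises baseline growth and blunts their response to estradiol. A small difference therefore need not mean an insensitive line or saturation by serum estrogen. Removing the old medium increases the response, whereas adding more hormone does not. She should completely replace the medium, with fresh estradiol or ethanol, on Tuesday, Wednesday and Thursday, then divide Friday's treated count by that of the identically changed ethanol wells.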